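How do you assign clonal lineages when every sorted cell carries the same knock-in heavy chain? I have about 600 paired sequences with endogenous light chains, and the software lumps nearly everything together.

Cluster on the light chains, since most software defines clones by the heavy-chain junction, which all your cells share. Split by mouse, group by light-chain V gene, J gene and CDR3 length, then compare junction nucleotides, starting around 95% identity.

Treat these groups as candidate lineages, because independent cells often make identical light-chain rearrangements. Within each, build a tree from concatenated heavy and light sequences in IgPhyML or IQ-TREE, rooted on the actual knock-in sequence plus the germline light chain. Several shared mutations, particularly silent ones outside hotspots, support common ancestry, whereas shared affinity-enhancing substitutions may be convergent.

Leave nearly unmutated cells unresolved, and add the knock-in to your reference so that its built-in differences aren't counted as shared mutations.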